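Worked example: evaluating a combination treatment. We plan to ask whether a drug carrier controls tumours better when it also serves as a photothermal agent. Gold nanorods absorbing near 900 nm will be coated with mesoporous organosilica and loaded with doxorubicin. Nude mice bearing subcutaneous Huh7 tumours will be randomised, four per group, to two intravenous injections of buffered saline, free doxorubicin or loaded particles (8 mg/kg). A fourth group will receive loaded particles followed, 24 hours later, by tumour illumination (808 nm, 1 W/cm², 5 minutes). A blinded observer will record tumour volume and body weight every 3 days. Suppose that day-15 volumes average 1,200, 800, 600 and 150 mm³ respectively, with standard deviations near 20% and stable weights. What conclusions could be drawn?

If this result misled you, the unseen step would probably be illumination, since no group receives light alone. However, tissue absorbs weakly at 808 nm, and 1 W/cm² for five minutes typically warms it by only several degrees. That is unlikely to cut tumour volume fourfold. Nor is the 900 nm peak a serious mismatch, because nanorod bands are broad enough to retain useful absorption at 808 nm.

The more plausible error is attributing the benefit to synergy. Particle heating alone could produce much of the effect, and these groups cannot separate it from enhanced drug release or sensitisation. That would require empty particles with and without light, but your stated question doesn't depend on it.

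You could conclude that illuminated, loaded particles control these tumours better than either unilluminated particles or free doxorubicin. Volumes are about 88% below saline, against 50% and 33% respectively. The 450 mm³ gain from illumination is roughly seven standard errors, convincing even with four mice per group. The 200 mm³ advantage of unilluminated particles over free drug is only suggestive (p roughly 0.09). Stable weights indicate no gross toxicity over 15 days, while organ safety and lasting control remain untested.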